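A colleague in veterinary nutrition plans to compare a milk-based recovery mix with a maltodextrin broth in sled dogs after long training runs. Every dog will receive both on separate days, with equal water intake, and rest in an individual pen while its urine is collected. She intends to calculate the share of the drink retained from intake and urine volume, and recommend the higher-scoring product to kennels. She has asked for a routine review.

These scores arise by subtraction: (intake − urine)/intake assigns everything missing from the urine bottle to the dog, including water in faeces on the pen floor. Unabsorbed carbohydrate holds water in the bowel, so a poorly absorbed product could score well while losing water by that route.

In human athletes after prolonged running, flavoured milk is partly malabsorbed and sometimes causes diarrhoea. That does not establish what either product does in dogs, so she needs to check her own animals. Giving every dog both products fixes the comparison only if faecal water losses are equal.

She should record each defecation, its consistency and its approximate mass throughout urine collection, keeping faeces out of the urine and entering zero for dogs that pass none. She should then compare the lower-urine product's extra faeces with its urine saving. Without those records, her percentages are only upper bounds.

I would approve the plan with this addition. She can recommend the winner if its extra faeces are small beside the saving. If they rival it, she should report an unresolved ranking unless she can measure faecal water and use (intake − urine − faecal water)/intake.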